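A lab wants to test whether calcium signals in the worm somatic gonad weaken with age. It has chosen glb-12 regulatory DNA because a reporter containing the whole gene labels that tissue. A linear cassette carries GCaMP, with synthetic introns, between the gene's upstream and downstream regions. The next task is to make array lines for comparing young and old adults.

Calcium recordings require sensor expression in the tissue. Somatic gonad expression from glb-12 flanks requires the native introns, which this cassette lacks and synthetic introns cannot replace. Since co-injected DNA joins into arrays, separately supplied introns can presumably reach the promoter, making recloning unnecessary.

Therefore, co-inject the cassette at 50 ng/µL with a marker and three short, purified PCR products covering intron 1, introns 2–3, and intron 4, each at 2–6 ng/µL. The effect is unquantified, so verify somatic gonad fluorescence against fragment-free lines before comparing ages.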